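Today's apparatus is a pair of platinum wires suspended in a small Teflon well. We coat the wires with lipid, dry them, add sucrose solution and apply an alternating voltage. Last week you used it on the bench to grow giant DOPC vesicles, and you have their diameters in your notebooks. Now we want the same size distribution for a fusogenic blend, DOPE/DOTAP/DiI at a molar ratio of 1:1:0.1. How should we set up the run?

Chill the well so that the solution between the wires stays at 3 ± 1 °C throughout three hours of swelling. You have learned to work above the chain-melting temperature, and the bench satisfies that rule. But vesicles grow from bilayers that can peel apart. At about 5 mol%, DiI encourages connections between DOPE/DOTAP bilayers from roughly room temperature upward, whereas the cold mixture is lamellar. That behavior belongs to the lipids, whichever electrode carries them. Without cooling, expect essentially no usable vesicles, even with cleaner wires and more voltage.

Fill with 150 mM sucrose and, over successive cold runs, step the amplitude up from your DOPC setting, watching both size and yield. Transfer into glucose of equal osmolarity, allow 30 minutes at 20 °C, and measure only the vesicles that sink. You can image them at room temperature.

Cooling is an empirical remedy, and the structural explanation is inferred. Confirm it for our wires by running one cold well and one bench well at identical settings.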